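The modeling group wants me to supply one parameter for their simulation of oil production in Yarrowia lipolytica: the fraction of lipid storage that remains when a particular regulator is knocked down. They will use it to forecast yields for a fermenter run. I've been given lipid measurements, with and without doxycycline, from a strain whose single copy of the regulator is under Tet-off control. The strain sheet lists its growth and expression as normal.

Their model will treat my denominator as a normal cell, but nobody has checked this strain's lipid against wild type. It could already store less because it lacks native regulation, regardless of the strain sheet. Dividing treated by untreated would then make the forecast too optimistic.

I'll reintroduce the gene with its own flanks and measure lipid in that strain, the parent and the Tet-off strain, with and without drug. Provided the added copy repairs any starting deficit, I'll send repressed over wild type, adjusted for drug effects on the parent, noting that a deletion could go lower.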